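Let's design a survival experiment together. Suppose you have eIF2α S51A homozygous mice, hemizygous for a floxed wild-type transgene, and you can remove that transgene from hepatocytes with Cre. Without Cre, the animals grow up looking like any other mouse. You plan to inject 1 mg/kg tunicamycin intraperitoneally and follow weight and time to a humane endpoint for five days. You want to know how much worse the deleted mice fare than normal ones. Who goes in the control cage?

Nearly everyone reaches for the Cre-negative homozygotes. Do that, and you will have no controls on day five. At this dose their hepatocytes die extensively, and the mice die within three days. Most heterozygous carriers come through.

You might object that the transgene is strongly expressed. Well, total eIF2α message in the liver goes up many times over, yet protein goes up by less than half. A shortage of wild-type protein is the likely reason they die, although patchy expression might be responsible. So remember that a transcript level can't vouch for protein, and a resting mouse can't vouch for a stressed one.

Give those rescued homozygotes their own curve, as possible partial loss-of-function mutants. Against them, you learn what the hepatocyte deletion adds. Call them normal, and you can understate the defect.

If you want to follow homozygotes for five days, pilot a lower dose in a few, beside heterozygous littermates, tracking weight, clinical signs and ALT throughout. And fill your control cage with Cre-negative heterozygous transgene carriers.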